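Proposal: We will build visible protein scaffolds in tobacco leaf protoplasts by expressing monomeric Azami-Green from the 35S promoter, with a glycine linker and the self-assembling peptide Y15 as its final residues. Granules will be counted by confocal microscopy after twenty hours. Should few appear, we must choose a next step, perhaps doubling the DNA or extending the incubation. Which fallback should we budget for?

Review: Both fallbacks supply more of the same molecule, in which a short assembly element occupies a terminus and success is judged by eye. Such a design can disappoint in two ways. The element may work badly in that position, or it may work and produce objects below optical resolution. The pictures look alike, and extra protein may cure neither.

Both possibilities apply here, judging from mammalian cells. Y15 assembles weakly at the extreme C-terminus of superfolder GFP, by an unknown mechanism. Tagged monomeric Azami-Green can cluster yet remain diffuse, while the tetrameric form gives strong puncta, probably by cross-linking fibrils. Extending this to plants, and the position effect to your cargo, is conjecture, but you risk abandoning a usable scaffold.

I would spend the contingency on constructs and an anisotropy measurement. Compare the present fusion with Y15–linker–cargo and cargo–linker–Y15–HA at equal expression, subtracting untransfected-protoplast background from both polarization channels. Diffuse fluorescence with the same anisotropy as untagged protein would suggest failed assembly, whereas a marked drop would suggest small clusters. For granules that you can count, put tetrameric Azami-Green into whichever layout assembles best, starting with Y15 at the N-terminus.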